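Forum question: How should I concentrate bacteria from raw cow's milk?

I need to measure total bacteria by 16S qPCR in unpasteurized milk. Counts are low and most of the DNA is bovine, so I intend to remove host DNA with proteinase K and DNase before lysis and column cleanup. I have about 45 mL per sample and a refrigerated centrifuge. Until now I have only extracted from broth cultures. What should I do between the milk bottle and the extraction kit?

Best answer: Most people spin the milk and then clear the pellet with EDTA, but by then casein has packed into a clot around the cells. Brief treatment does not make up for that, even with enough chelator on paper. Expect Ct values about 1.6–2 cycles higher than with EDTA added first, or three- to fourfold less signal. Leftover casein probably hampers proteinase K during host depletion.

1. Before any centrifugation, mix 45 mL milk with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, giving 30 mM EDTA.
2. Spin at 13,000 × g for 20 minutes at 4 °C. The pellet should not be clotted.
3. Remove the fat and all but 1 mL of supernatant. Resuspend, spin at 16,000 × g for one minute, and keep the pellet in 100 µL.
4. Deplete host DNA, inactivate the DNase, lyse with enzymes and beads, and purify.

The evidence is thin, so try both orders on replicate aliquots of one milk. Then use one order for your whole project.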